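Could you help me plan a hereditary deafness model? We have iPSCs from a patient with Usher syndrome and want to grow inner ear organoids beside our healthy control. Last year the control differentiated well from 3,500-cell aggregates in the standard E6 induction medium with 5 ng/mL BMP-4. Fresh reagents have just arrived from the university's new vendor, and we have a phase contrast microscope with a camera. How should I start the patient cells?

Titrate the new BMP-4 on both lines, and record outer epithelial thickness on day 3. Reusing 5 ng/mL could make a reagent problem look like a disease phenotype. A dose usually carries between healthy lines within one lot, but a different supply may move it as much as sixteenfold, although that figure is only anecdotal.

Run a zero control and twofold steps from 0.625 to 20 ng/mL. Photograph roughly ten aggregates per condition on day 3, since the layer may be obscured later. Average three thickness readings for each aggregate, then average the aggregates. For the control, take the dose nearest 36 µm, expecting a standard deviation around 6 µm. More BMP-4 thins the layer.

That target is untested in disease lines, so keep several patient cell doses growing to day 21. Find which best produces vesicles expressing CDH1, TFAP2A, SOX10, SOX2 and SIX1, and make its day 3 thickness your target for that line. Stain the control too, because experience with this guide varies among labs and you need to know it holds in yours.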